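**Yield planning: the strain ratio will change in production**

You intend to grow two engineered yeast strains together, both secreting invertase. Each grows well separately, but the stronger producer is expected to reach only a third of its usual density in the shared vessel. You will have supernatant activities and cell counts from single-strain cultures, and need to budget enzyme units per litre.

The usual first move is to cut the stronger producer's contribution to a third. That assumes activity tracks cell number. For amylase in Bacillus and Paenibacillus mixtures it does not, and adding unadjusted monoculture rates predicts far better.

Find out whether your yeast scales proportionally. Grow the stronger producer alone in triplicate to full, two-thirds and one-third density, with identical substrate and harvest time. Apply the cut only if activity per cell stays roughly constant. Otherwise, budget from the two monoculture activities added together, and verify that figure in a few small cocultures.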